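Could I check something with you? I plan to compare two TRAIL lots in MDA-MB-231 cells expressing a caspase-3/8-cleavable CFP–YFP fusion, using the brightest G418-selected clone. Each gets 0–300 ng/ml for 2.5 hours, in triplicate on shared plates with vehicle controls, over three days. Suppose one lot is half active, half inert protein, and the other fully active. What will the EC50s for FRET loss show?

The EC50 is expressed in nanograms of total protein per millilitre, whereas the cells respond only to active TRAIL. If half of one lot is truly inert, neither binding receptors nor disrupting active trimers, then 100 ng/ml of it delivers the same stimulus as 50 ng/ml of the fully active lot. This equivalence holds at every dose, however nonlinear the steps from receptor binding to FRET loss may be.

One concern is that the brightest clone may be unrepresentative. Clones vary in death receptor and c-FLIP levels, and an abundant reporter could compete with natural caspase substrates. These effects could plausibly move the absolute EC50 severalfold relative to the parental line. To distort the comparison, however, they would have to affect one lot differently from the other. Both lots present the same active molecule to the same cells on shared plates, so any change in sensitivity cancels in the EC50 ratio.

A second concern is the dose range, since the weaker lot reaches only 150 ng/ml of active TRAIL. This would matter if the clone were so insensitive at 2.5 hours that the curves never approached a plateau. MDA-MB-231 cells are generally TRAIL-sensitive, so the range is reasonable, and a shallow approach to the plateau can be handled by fitting both lots with a shared maximum and slope.

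The half-active lot should therefore show an EC50 about twice that of the fully active lot, with a parallel curve shifted right by about 0.3 log units and the same maximum wherever saturation is reached. For illustration, an EC50 of 20 ng/ml would become 40 ng/ml. The absolute values belong to this clone and exposure time, but their ratio correctly reports a relative potency of about 50%.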